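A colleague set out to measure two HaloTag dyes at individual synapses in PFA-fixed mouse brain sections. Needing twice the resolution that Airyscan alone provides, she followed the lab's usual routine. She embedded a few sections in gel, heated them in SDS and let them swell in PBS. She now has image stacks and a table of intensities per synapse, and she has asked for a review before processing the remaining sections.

Reported as it stands, that table could understate the dye at each synapse. The ligand is covalently bound to its tag, but it stays in the gel only if the protein does, and hot SDS can release poorly anchored protein. The size of that loss is unknown, so no standard correction exists. Protease carries the same kind of risk.

For the remaining sections, she should drop softening and use this recipe as a whole.

1. Incubate for 1 hour in PBS with 0.033 mg/ml acryloyl-X.
2. Shake for 30 minutes on ice in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO, and APS and TEMED at 2 mg/ml each.
3. Let the gels set in chambers for 1 hour at 37°C.
4. Trim them and wash directly in pure water at room temperature, three times for 1 hour each.
5. Place each in a glass-bottom well, and press a coverslip onto four surrounding dabs of silicone grease. If gels drift, precoat wells with 0.2 mg/ml poly-L-lysine containing 1:500 Photo-Flo.
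6. Collect Airyscan stacks with a 40×/1.2 water objective and voxels near 57 × 57 × 230 nm.
7. Register channels, segment synapses and subtract local background. Convert each dye to concentration with identically imaged standards before comparing them.

She need not fear overexpansion. Intact sections in this gel reach only about twofold in water, and PBS would leave her short of resolution.

Experience elsewhere is mixed, with thick slices in more heavily anchored, higher-acrylate gels tending to crack in water for reasons not yet isolated. She should therefore run one section first, measuring landmarks, looking for damage and comparing background-subtracted fluorescence summed over the same region before and after. Dimmer voxels are expected, since the volume grows about eightfold.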